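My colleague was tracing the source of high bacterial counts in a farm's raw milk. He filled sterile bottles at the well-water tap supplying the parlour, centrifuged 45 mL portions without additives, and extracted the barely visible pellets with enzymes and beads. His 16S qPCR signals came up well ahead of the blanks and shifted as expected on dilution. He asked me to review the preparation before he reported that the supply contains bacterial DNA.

The preparation is sound. Centrifuging without additives causes trouble in raw milk, where casein clots with the cells and weakens the 16S signal obtained after host depletion. There, EDTA should go in before the first spin, because a short treatment of the pellet does not match it. These bottles, however, hold well water that has never touched milk, so there is no casein to disperse. His blanks and dilutions support the reading. He should report the finding and go on spinning his water samples directly.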